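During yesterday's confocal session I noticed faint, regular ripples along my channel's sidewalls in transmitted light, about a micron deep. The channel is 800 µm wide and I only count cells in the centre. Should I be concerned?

No, ripples of about a micron won't affect cell counts in the centre of an 800 µm channel. They are just over 0.1% of the width, and in laminar flow the small disturbance they cause fades close to the wall.

Regular ripples usually come from fabrication, such as the pixel edges of a printed photomask or the tool marks on a milled mould, and they are faithfully copied into each device. Transmitted light on a confocal can also produce interference fringes along edges because the illumination is a laser, so some of what you saw may be optical. Neither calls for a new device or mould.

Carry on as you are, keeping your counting region the same size and in the same position between runs.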